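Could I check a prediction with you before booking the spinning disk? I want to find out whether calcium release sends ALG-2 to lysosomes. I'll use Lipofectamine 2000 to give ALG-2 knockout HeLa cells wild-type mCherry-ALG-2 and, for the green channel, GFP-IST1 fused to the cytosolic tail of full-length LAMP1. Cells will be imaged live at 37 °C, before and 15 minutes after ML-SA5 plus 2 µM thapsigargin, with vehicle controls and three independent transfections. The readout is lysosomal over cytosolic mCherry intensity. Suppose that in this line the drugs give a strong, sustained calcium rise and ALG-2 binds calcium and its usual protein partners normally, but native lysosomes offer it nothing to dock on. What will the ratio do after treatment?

Let's draw the surface of the lysosome we will actually image. A native lysosome, by our assumption, has no docking site for ALG-2. Ours carries overexpressed LAMP1 with IST1 hanging into the cytosol. IST1 is a calcium-dependent binding partner of ALG-2, and we have assumed that ALG-2 binds its partners normally. Our marker therefore installs the docking site that the native organelle lacks.

Would that be enough to see? We are concentrating many IST1 molecules on a small membrane area, and ALG-2 is a dimer, so neighbouring sites can strengthen its retention. The knockout also removes competition from unlabelled ALG-2. With a strong, sustained calcium rise, only a modest share of the mCherry needs to bind to make lysosomes brighter than the cytosol. The fusion would have to be sparse or its binding region inaccessible to avoid this, and we have no reason to expect either.

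Do our comparisons cancel it? The fusion is present before treatment and in vehicle, but calcium is low in both, so the binding is largely off. The artefact switches on with the drugs, exactly as real recruitment would, and it will repeat across transfections.

We should also check the denominator. Calcium sends ALG-2 to Sec31A at ER exit sites, which can deplete the cytosol and put bright puncta near lysosomes. Uniform depletion largely cancels in the ratio, while overlapping puncta could add a little, probably much less than direct tethering.

So we predict that the ratio will rise after treatment and stay roughly flat with vehicle, even though native lysosomes cannot recruit ALG-2. Before booking, we should replace the marker with LAMP1-GFP lacking IST1, or use chased fluorescent dextran. Under our assumption, the ratio should then stay near baseline, and the IST1 fusion can serve as a positive control.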